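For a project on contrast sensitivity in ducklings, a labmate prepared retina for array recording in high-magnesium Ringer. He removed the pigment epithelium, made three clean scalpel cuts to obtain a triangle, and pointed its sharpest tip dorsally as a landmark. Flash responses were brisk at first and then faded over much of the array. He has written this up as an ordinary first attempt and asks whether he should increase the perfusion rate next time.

That sharp tip stands out. In chicks, corners tend to start spreading depression even in raised magnesium, and the resulting wave of depolarisation can quieten an entire piece. The same is plausible in ducklings, although the evidence is only practical experience with chicks. Faster perfusion would leave that trigger in place. He should choose retina that never folded, trim it to a smooth disc even if that shrinks it, and keep orientation with a drawing. He can then check flash stability and trace any advancing milky front back to its origin.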